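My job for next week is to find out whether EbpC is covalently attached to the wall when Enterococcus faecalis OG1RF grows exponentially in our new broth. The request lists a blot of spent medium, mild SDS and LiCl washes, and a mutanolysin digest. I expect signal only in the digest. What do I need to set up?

I must grow ΔbpsΔsrtA alongside the wild type. Mostly monomeric EbpC can give that digest-only pattern with both sortases gone, so seeing it would not establish a covalent bond.

I'll blot every fraction from both strains together, matched by optical density times volume, and check wash performance and lysis with marker proteins. A shift into the mutant's medium or washes would support sortase-dependent anchoring, even with signal left in its digest. Without that shift, I'll report only that EbpC is tightly cell-associated and released by wall digestion.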